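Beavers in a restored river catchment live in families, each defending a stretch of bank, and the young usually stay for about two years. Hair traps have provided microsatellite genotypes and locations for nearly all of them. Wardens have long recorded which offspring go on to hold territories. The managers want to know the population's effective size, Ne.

Fewer parents produce more shared parentage, so sibling frequency scales as 1/Ne. Undispersed young add excess siblings within territories, so thin first-degree pairs within one territory length before running COLONY. Relatives farther apart may be established breeders. Removing them should mathematically raise Ne, yet in densely sampled wolves, overshooting can lower it by roughly 40%.

This is unverified for beavers, so try several distances, favouring whichever tracks Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of territory-winning offspring per completed life.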